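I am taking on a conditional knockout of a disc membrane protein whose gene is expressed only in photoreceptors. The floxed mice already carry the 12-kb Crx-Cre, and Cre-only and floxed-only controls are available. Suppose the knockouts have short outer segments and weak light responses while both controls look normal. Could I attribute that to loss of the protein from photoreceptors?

This driver complicates attribution when other tissues need the deleted function, since it also recombines in pigment epithelium. With HSP90α absent, using it to delete HSP90β brings whorls and poor growth that BAC-Crx-Cre doesn't produce. My gene, however, is expressed only in photoreceptors, so excision elsewhere takes away nothing those cells use. A defect missing from my controls can be assigned to its loss in photoreceptors, and changing drivers would only cost breeding time. I'll keep these mice, check protein loss on sections and make that attribution.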